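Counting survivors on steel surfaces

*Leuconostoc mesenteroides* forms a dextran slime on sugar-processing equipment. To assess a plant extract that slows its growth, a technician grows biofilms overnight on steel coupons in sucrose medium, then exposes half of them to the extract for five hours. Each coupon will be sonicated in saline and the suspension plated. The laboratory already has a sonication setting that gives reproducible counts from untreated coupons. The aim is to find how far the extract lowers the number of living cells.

The usual approach is to use the existing setting throughout, which assumes that the extract leaves the slime equally easy to break up. Yet growth inhibitors can toughen a biofilm. In *Streptococcus mutans*, caffeine and xylitol do so within four hours, apparently by inducing a lectin that fastens cells to matrix glucans. A surviving clump yields only one colony, so poor dispersal would resemble killing. Whether *Leuconostoc* responds similarly needs testing.

Sonicate spare treated and untreated coupons for 4, 8, 12 and 16 ten-second bursts, keeping them cold and resting them between bursts. Photograph at least three transmitted-light fields per suspension. Divide the area of objects larger than a cell pair by total cell area to obtain the aggregated fraction, bearing in mind that it understates thick clumps.

Let the hardest condition to disperse set the routine for every coupon, using the shortest duration that leaves all groups with a similarly low fraction. Before adopting it, confirm that the extra bursts do not lower viable counts from untreated coupons.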